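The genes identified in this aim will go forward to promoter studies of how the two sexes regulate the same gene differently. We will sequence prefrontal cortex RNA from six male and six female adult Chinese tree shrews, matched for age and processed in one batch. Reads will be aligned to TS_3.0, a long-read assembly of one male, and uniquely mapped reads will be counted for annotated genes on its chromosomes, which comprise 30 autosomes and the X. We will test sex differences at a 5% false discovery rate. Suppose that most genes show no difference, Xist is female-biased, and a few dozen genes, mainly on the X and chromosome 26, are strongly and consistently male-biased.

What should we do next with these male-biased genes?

Female-biased Xist supports your sex labels, and age matching with a single batch makes a processing artefact unlikely. Six animals per sex limits power for small effects, but chance would hardly produce strong, consistent differences concentrated on two chromosomes. Escape from X inactivation does not explain them either, since that generally raises expression in females.

What stands out is that your reference comes from a male, yet its chromosomes include no Y. Your males will still transcribe Y genes, several of which are active in brain and resemble their X partners. With their true source missing, those reads can align to the closest X or autosomal relative. Unique mapping offers no protection, because it only means unique among the sequences supplied. If an X gene and its Y partner are equally expressed, misplacing the Y reads could double the male count without any change in regulation.

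The sequenced animal also carried a Y, so pieces of it may have been joined to the X or chromosome 26 during assembly. Genes in those pieces would appear strongly expressed in males and almost silent in females, probably in adjacent blocks. That could explain the chromosome 26 cluster, although real hormonal regulation or a true sex-linked segment remains possible. With either misplaced reads or misplaced sequence, you risk studying a promoter on the false premise that both sexes are expressing the same gene.

I would hold the promoter work, because I think Y-derived sequence probably explains many of these hits. First compare male and female genomic DNA sequencing across the candidates. Autosomal sequence should have equal coverage, ordinary X sequence twice as much in females, and Y sequence essentially none in females, while male-only variants will expose hidden Y copies. Then realign the RNA reads to a reference with those Y sequences represented separately and repeat the test. Only genes present in both sexes that remain male-biased should go forward.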